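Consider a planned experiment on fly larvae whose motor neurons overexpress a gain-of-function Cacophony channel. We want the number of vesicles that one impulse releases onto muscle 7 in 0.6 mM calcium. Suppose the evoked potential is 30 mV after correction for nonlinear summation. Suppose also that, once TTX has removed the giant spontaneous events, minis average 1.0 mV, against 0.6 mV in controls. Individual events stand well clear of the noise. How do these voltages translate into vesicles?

Start with what builds the evoked response. If an impulse releases m vesicles on average, each contributing q, the corrected response is E = mq.

Now let the average mini contain k vesicles of that size. Its amplitude is kq, so the usual ratio gives E/(kq) = m/k. This equals m only when k is 1, which removing giant events does not establish. At these junctions minis can stay enlarged in TTX. They may contain several vesicles, or they may be truly larger quanta. Our numbers therefore allow 50 vesicles of 0.6 mV or 30 of 1.0 mV. If the former is right, the usual ratio is 40% low.

To choose, we need q from another source. Under Poisson release, the failure fraction is exp(−m), and the fraction of trials releasing one vesicle is m × exp(−m). At 80% failures, m is about 0.22, and nearly nine in ten successes are single vesicles. Making release rare should thus expose q. This gives a workable procedure, though not a proven improvement.

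1. In a few preparations of each genotype, stimulate in 0.14 mM calcium without TTX. If multiquantal responses persist, use 0.1 mM so that most stimuli fail.
2. Plot the amplitudes and take q from the first peak above the failures. If it is unclear, titrate each genotype to about 80% failures and collect about 100 successes.
3. Invert the failure equation to obtain m = ln(trials/failures). This needs no mini size, but holds only at that calcium concentration.
4. Compare q with the mean mini. Evidence for a normal q in such mutants is limited to one genotype, so it must be measured.

If no peak resolves, report evoked amplitudes and failure rates alone. If it lies at 1.0 mV, keep 30 and investigate vesicle size or receptors. If it lies at the normal 0.6 mV, describe the minis as possibly multivesicular and take 30/0.6 = 50 as the working estimate.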